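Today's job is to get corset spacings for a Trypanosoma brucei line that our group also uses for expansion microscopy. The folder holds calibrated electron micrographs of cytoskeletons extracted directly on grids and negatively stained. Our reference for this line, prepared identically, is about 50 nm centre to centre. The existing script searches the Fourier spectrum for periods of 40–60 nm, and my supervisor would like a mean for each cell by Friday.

Is there any reason to distrust that window? There would be if it came from multiplying a native spacing by a gel's expansion factor. In a swollen gel, individual structures can enlarge by different amounts, so the corset can appear about sixfold larger while the gel grows less than fivefold. Such images need a broad search before anyone narrows the range.

These cytoskeletons, however, were prepared on grids and never entered a gel. No expansion factor stands between the reference and my images, and both come from the same line and preparation. The existing window is appropriate.

I will enter the calibrated pixel size, select flat areas with clear parallel microtubules, and run the script at 40–60 nm. For each area, the spacing is the reciprocal of the peak frequency perpendicular to the microtubules. After the usual look at the selected peaks, I will average the areas within each cell and report those means and their spread as spacings in negatively stained cytoskeletons.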